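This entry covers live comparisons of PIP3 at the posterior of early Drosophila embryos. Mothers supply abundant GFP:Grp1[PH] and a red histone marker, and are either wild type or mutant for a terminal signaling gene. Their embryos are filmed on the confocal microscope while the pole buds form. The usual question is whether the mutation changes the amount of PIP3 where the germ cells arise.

1. Measure each bud against its own cytoplasm. Without Torso, this sensor can stay bright at the poles and even spread, so pole-to-trunk ratios may hide or reverse a decrease. Binding to other lipids is one untested explanation.
2. Mount embryos posterior down and collect 20 µm stacks in 1 µm steps every 30 seconds, so that individual buds can be followed.
3. Segment in three dimensions to separate rim from interior. Cytoplasm is the eroded bud minus its nucleus, and membrane is the dilated bud minus the eroded bud. Keep membrane pixels above 105% of mean perinuclear cytoplasm.
4. Divide raw mean membrane by raw mean cytoplasm. Average buds within embryos, which are the independent units.
5. Align on cycle 10 metaphase and plot the preceding 300 seconds. For Torso loss, prespecify a Mann–Whitney test at metaphase, because earlier frames can miss the decrease. Evidence for this timing is thin, so pilot other perturbations separately.
6. Vary the threshold, which can compress differences. Include gcl mutants to confirm sensitivity and a membrane marker to reveal geometric effects.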